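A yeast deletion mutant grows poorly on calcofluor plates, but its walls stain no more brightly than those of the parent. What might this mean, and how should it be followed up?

Most likely the mutant has roughly normal chitin but copes badly with wall stress, through defective glucan, mannoproteins or cell integrity signalling. Staining could also miss a modest chitin increase, or the strain may just grow slowly.

First compare serial dilutions with and without calcofluor, and confirm the phenotype by complementation or an independent deletion. If the parent is resistant, like chs6Δ, 100 µg/mL on YPD can inhibit trafficking mutants without extra chitin, so try 50 µg/mL in synthetic complete medium buffered to pH 7. Then test Congo red, 37°C and rescue by 1 M sorbitol. Shared sensitivities and osmotic rescue support a wall defect, which Zymolyase sensitivity would reinforce.

Next, blot for phosphorylated Slt2 with and without calcofluor. High basal levels suggest an already stressed wall, whereas failure to respond suggests faulty signalling. Before excluding chitin, measure it chemically in both conditions, since untreated cells won't reveal a failure to make more under stress.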